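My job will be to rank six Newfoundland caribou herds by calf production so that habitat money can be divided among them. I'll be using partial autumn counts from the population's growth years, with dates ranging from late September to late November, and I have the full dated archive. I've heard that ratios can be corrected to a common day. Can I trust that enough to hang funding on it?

Each ratio comes from whichever animals were visible on flight day. In growth years, later flights average around 10 more calves per 100 cows monthly, so raw ranks would favour late-surveyed herds. Correction is feasible, but I can't assume it lands nearer the truth.

I'll regress growth-period ratios on day, herd and linear year, then subtract slope × days after October 25 from each, using both 95% slope limits in turn. One herd will outrank another only if its lead survives both versions plus sampling error. I'll fund the others as ties.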